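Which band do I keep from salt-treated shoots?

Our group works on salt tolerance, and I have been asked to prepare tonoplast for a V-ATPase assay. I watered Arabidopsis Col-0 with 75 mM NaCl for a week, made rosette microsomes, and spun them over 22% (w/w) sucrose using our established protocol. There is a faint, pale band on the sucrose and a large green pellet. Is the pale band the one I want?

A vesicle stops on a sucrose layer only if it is less dense than that layer, and tonoplast density depends on the source material. Your 22% layer is about 1.09 g/mL. It becomes a poor choice in Salicornia bigelovii shoots, whose tonoplast is estimated at 1.11–1.13 g/mL and would mostly go through. With that plant, or a similar succulent halophyte nobody has characterized, you would locate the markers on a continuous gradient before picking your layers.

You have Arabidopsis, for which the light cut is well established, so yes, keep the pale band. Watering with salt is not in itself a reason to adopt another species' densities. A faint band is normal because tonoplast makes up a small part of microsomal protein, and the pellet is green because thylakoids sink.

Lift the band off with a pipette, dilute it in your usual buffer, and pellet it at 100,000 × g. Resuspend gently on ice, measure protein, and assay ATP hydrolysis with and without bafilomycin. The difference is your V-ATPase activity.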